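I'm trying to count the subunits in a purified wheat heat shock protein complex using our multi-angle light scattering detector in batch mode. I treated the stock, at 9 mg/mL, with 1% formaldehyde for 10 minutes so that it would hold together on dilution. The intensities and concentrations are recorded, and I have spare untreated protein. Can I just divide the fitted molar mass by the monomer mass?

Your intensities come from every particle present, with heavy ones contributing disproportionately. Because 1% formaldehyde can aggregate purified protein within 10 minutes, that division could overcount subunits. Start again with fresh 1 mM BS³ in amine-free buffer, pH 7.4, quenching after 30 minutes with 20-50 mM Tris, pH 8. X-ray scattering profiles generally withstand 1-10 mM BS³ for an hour, but 0.1% formaldehyde for only about 20 minutes. Evidence spans few proteins, so compare treated and untreated X-ray curves, rejecting any added low-angle intensity, before trusting your count.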